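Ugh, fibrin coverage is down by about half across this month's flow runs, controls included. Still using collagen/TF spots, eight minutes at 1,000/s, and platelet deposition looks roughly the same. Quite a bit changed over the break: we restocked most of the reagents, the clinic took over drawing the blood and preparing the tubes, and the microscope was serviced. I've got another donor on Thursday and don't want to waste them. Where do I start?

Start with the tissue factor. Less fibrin with normal platelets suggests weaker thrombin generation, and a new TF lot can easily do that. My suspects, in order, are these:

- The TF is less active. Compare old and new lots at several dilutions in a plasma clotting assay, then coat to matching activity. If the old lot is gone, titrate under flow.
- The tubes or calcium have changed. Ask the clinic about citrate strength (normally 3.2%, one part to nine of blood), underfilling, heparin flushes and any corn trypsin inhibitor (CTI) addition. CTI can cut fibrin even on collagen/TF, where clotting can remain partly FXIIa-dependent. That varies between setups, so if they've started adding it, compare tubes with and without. Remake your recalcification buffer too, checking which calcium chloride hydrate you bought.
- The fibrin is there but looks dimmer. Compare exposure, illumination and thresholds with old files, and check the fibrin label's lot. Fibres visible in brightfield but barely fluorescent point to detection.

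You can check most of this without a donor. On Thursday, have blood drawn into both your own tubes and the clinic's, and run each over old and new TF spots, in duplicate with fresh buffer. Recovery with old TF implicates the lot, while recovery with your tubes implicates their preparation. Include a spot with threefold more new TF as a possible working condition.

If everything stays low, try a fresh fibrin label and swap back the remaining reagents. Freeze spare plasma so further troubleshooting doesn't cost another donor.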